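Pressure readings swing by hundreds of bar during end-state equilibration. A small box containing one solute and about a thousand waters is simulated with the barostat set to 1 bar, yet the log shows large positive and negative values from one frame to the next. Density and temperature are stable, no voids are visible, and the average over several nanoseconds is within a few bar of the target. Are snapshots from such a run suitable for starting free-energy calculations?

Yes, those snapshots are suitable, and nothing you describe needs fixing. Swings of several hundred bar, including negative values, are normal for a thousand waters. Instantaneous pressure is a small difference between large kinetic and virial terms, and water is so incompressible that a 1% volume change corresponds to about 200 bar. The noise falls only as the square root of system size, so stable density and an average within a few bar of the target are what you should expect from a healthy run.

Do check that the barostat samples the correct ensemble. Monte Carlo, stochastic cell rescaling and Parrinello-Rahman are all appropriate, paired with a Langevin or stochastic velocity-rescaling thermostat. Berendsen suppresses volume fluctuations, so if you used it, collect your snapshots from a short continuation with one of the others.

Discard the initial relaxation, for which 0.5 to 1 ns is usually ample with a small solute, and take evenly spaced frames from the remainder. For nonequilibrium switching, about 100 frames per end state, 20 to 50 ps apart, is a sensible start. For windowed calculations, allow another 100 to 500 ps of equilibration at each lambda. Keep each frame's own box vectors, and use the same temperature, cutoffs and dispersion correction throughout. Avoid selecting frames because their pressure happens to be near 1 bar, or rescaling them to the average volume, since the fluctuations belong in the ensemble.

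If the solute is flexible, look at its main torsions over time, because these can equilibrate much more slowly than density. Repeated visits to the relevant conformers are enough to proceed, while a stuck torsion calls for longer runs or enhanced sampling. For a rigid solute, you can start now.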